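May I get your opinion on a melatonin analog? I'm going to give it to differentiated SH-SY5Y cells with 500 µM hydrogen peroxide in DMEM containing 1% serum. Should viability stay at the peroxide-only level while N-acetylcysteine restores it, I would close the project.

That rule would also reject carnosic acid. In these cells it protects in Neurobasal/B27 but reads negative in your DMEM, where the same peroxide dose injures less. N-acetylcysteine works in both, so it cannot expose the miss.

Before closing anything, titrate peroxide in your medium and in serum-free Neurobasal-A with 0.4% antioxidant-free B27. Test vehicle, your analog and 5 µM carnosic acid, alongside uninjured controls. Measure viability and lactate dehydrogenase release, then compare the fraction of damage prevented at equally damaging doses. Continue the project if either medium shows protection.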